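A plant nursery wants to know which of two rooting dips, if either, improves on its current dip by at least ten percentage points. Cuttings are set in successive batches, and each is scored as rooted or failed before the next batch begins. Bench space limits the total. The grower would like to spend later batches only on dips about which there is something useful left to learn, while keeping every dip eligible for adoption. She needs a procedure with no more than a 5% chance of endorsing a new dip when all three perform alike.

Suppose each cutting roots independently, with a probability set by its dip. With a uniform prior, r rooted cuttings and f failures give a Beta(a, b) posterior, where a = 1 + r and b = 1 + f.

There are four possible decisions: neither new dip clears the margin, only the first does, only the second does, or both do. Joint posterior draws give the probability that each is correct. Call the largest P. If a wrong decision costs Q, deciding now has expected loss Q(1 − P).

Among m further cuttings given one dip, the chance that y root is beta-binomial:

Pr(y) = choose(m, y) × B(a + y, b + m − y) / B(a, b),

where B is the beta function. For each permitted set of continuing dips, average the updated P over these outcomes and subtract the current P. Continue with the set whose gain G is largest. A batch costing C saves QG in expected loss, so stop when G ≤ C/Q.

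Nothing in this derivation limits false positives. A dip that looks excellent by luck offers little gain, so it can leave the bench and be endorsed on its uncorrected estimate. An unlucky control can be frozen too. This is the likely, though untested, reason that dropping can raise familywise error even when the total and final rule stay fixed. Early estimates must therefore be steadier before dropping begins, which sets the order of calibration.

1. Simulate one stage at maximum size. Revise the size or margin unless power is adequate and error is comfortably below 5%.
2. Add dropping at that total, with all dips equal. Enlarge the first stage one batch at a time until error meets 5%.
3. Check power with a worthwhile improvement, storing every stage's gain and best decision in both scenarios.
4. For early stopping, replay these runs across a grid of C/Q and take the largest value meeting both targets.
5. Validate on fresh simulations. Also simulate keeping all dips, which can sometimes need fewer cuttings.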